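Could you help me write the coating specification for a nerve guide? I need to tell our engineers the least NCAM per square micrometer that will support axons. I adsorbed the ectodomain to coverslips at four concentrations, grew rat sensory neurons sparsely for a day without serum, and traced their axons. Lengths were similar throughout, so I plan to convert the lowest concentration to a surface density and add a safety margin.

Hold the specification, because those axons might have grown with no NCAM at all. Even sparse, serum-free cultures grow on glass within a day, apparently on proteins the cells shed. That background can hide the minimum you need.

Measure it where NCAM is the only foothold. Obtain hexagonal arrays of 5 nm gold dots spaced about 30 to 140 nm apart, and passivate the intervening glass with polyethylene glycol (PEG) silane. Attach thiol-nitrilotriacetic acid to the gold and load it with nickel. Add ectodomain, His-tagged at its membrane-proximal end, at 1 µg/mL in PBS overnight at 4°C. Wash five times for 15 minutes before plating.

Assuming one molecule per dot, density per µm² is 1.155 × 10⁶/d², with spacing d in nanometers. Find the range where both attachment and extension hold up, set your margin within it, and confirm it on the guide material.

Laboratories report mixed results on this masking, so check your neurons on bare glass. PEG-only glass must stay essentially empty before you send the engineers a number.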